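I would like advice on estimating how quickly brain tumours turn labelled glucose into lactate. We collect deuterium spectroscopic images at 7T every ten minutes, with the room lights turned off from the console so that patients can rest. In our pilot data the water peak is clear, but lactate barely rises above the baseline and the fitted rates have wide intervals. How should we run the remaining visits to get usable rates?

Weak deuterium peaks can be obscured by interference from lighting electronics that stay powered in a dark room. Before refining your fits, have facilities identify the lighting breaker, possibly in the technical room, and confirm that switching it is permitted and spares safety systems. With a phantom loaded, repeatedly record transmit-free noise at fixed settings with lights on, console off and breaker off. Breaker off is your reference, since the other states may share interference. Unless console off proves equally quiet, isolate the breaker for all scans and calibrations, keeping patients monitored.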